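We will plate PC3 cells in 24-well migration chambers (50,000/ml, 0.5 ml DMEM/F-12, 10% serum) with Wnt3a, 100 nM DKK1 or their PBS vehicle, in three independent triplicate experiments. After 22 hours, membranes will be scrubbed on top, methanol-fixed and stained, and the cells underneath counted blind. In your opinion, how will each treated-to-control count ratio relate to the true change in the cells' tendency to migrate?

The count underneath depends on both how many viable cells are available and how readily each crosses. Every chamber starts with 25,000 cells in the same medium, so the question is whether treatment changes that pool appreciably. If DKK1 killed cells, it could imitate reduced motility, but explaining a 30% drop would require losing roughly a third of them early in the assay. That is implausible here. DKK1 is a secreted Wnt antagonist that PC3 cells already make abundantly, and the exposure is only 22 hours in 10% serum. The assay also lasts less than a typical PC3 doubling time, leaving little room for modest growth effects from either protein.

Scrubbing and staining losses are shared across groups, blind counting limits bias, and the three independent experiments provide the measure of variability. Each treated-to-control ratio should therefore track the true change in migration, in direction and approximate size, with values above one indicating increased migration and values below one indicating reduced migration.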